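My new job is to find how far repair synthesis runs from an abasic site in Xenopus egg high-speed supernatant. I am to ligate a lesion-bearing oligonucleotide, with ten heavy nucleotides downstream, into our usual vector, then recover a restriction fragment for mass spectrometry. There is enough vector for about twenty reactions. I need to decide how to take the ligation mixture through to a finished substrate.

What am I choosing without meaning to? Closing a ring fixes its winding at whatever it happened to be in the tube. Proteins can respond to the conformation of their substrate as well as its chemistry, so a construction step can end up deciding the result.

My circles will come out relaxed. I couldn't derive the consequence, but for egg extract it is known: long patches are largely hidden. With uracil, hardly any exceed two nucleotides on relaxed DNA, whereas about two-thirds do on supercoiled DNA, and abasic sites shift in the same direction. Since incision releases the twist, the effect probably arises earlier, as proteins assemble. I could easily mistake short patches for the enzymes' full reach.

So after exonuclease cleanup I'll make two lots, one given gyrase and ATP for three hours at 37°C and one mock-treated. Both get phenol-extracted, precipitated and checked on a chloroquine gel. I'll assay them together near 150 nM plasmid and 1.5 µg/µl protein, leaving the lesion uncut.

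Before claiming any limit, I also need a construct with less GC downstream, which can lengthen patches, and one labelled on the 5′ side, where this extract usually removes a nucleotide or two.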